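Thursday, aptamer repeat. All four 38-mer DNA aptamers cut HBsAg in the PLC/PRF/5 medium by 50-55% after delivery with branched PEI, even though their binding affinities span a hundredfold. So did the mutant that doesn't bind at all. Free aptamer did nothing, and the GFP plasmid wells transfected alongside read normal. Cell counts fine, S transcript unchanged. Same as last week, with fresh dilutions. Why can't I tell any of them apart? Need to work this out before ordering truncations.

My best bet is that I'm measuring a sequence-independent effect of the PEI-oligo complex, since the nonbinder works equally well. Branched PEI carrying even unmodified DNA of 30 to 40 bases can roughly halve secreted HBsAg without harming cells or lowering its RNA, though the mechanism is uncertain. Free aptamer, PEI alone and the GFP plasmid don't control for this. If mine are phosphorothioates, they could also block secretion as nucleic acid polymers.

I can separate the possibilities on one plate:

- To confirm PEI's role in my cells, I'll test PEI alone at the same dose and deliver by lipid, checking uptake with a labeled oligo. I'll switch reagent if the mutant inhibits only with PEI.
- For a generic oligo effect, I'll use PEI to deliver unrelated 10-, 20-, 30- and 38-mers with the same backbone at equal mass, measuring HBsAg in medium and lysate. Length-dependent inhibition would support it, even with unchanged lysate levels, and normal albumin secretion would argue against a general secretion defect.
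- Carried-over complexes could disturb the ELISA. I'll spike them into untreated conditioned medium and, if it reads low, wash before collection.

I'll also titrate the tightest binder against the mutant from about 1 to 100 nM in both carriers, since a shared effect could hide a specific one. If they never separate, I'll try another backbone and recheck binding, bearing in mind that cytosolic aptamers may never reach HBsAg's antigenic loop inside the ER.

Truncations can wait, because lost activity could simply reflect length and send me mapping a false binding motif.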